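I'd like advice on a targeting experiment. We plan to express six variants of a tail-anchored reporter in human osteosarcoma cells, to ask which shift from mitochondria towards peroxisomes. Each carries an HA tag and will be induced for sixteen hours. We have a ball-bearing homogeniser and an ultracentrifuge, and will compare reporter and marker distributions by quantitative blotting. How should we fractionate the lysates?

You want to detect movement between two destinations, which is visible only if the destinations themselves give different patterns. Neither has to be pure, but your method must respond to something in which they differ. Banding at equilibrium is blind to size, whereas the rate of settling is very sensitive to it.

Your two destinations can lie close together on an 8–18% iodixanol gradient in these cells. A variant could then change organelles while barely changing lanes, and you would conclude that its mutation had little effect.

I would use differential centrifugation with many small steps. After gentle lysis it can give clearly different mitochondrial and peroxisomal profiles, probably because mitochondria reach larger diameters. It also takes about a quarter of the cells that the gradient needs, which helps with six variants.

Homogenise in isotonic sucrose without detergent, and discard the 200 × g pellet. Collect nine more at increasing force, ending near 120,000 × g, and save the supernatant. Express each band as a share of that protein's total. Because findings differ from lab to lab, begin with the unaltered reporter and confirm that the two organelles' markers peak apart. Probe for endoplasmic reticulum as well, and if it tracks peroxisomes, confirm any apparent peroxisomal targeting by microscopy.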